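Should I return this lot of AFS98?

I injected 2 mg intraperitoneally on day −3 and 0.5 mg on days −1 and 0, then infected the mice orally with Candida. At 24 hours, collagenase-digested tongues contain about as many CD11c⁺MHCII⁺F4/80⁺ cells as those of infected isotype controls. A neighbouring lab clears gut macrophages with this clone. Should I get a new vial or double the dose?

Calling this a failed treatment would mistake the expected survivors for evidence of bad antibody. In infected tongue, your schedule largely eliminates Langerin⁺ dendritic cells but leaves macrophage-like Langerin⁻ CD11c⁺MHCII⁺ cells at about control levels. Gut results do not carry over, and your digest may have missed the sensitive cells in the epithelium.

Keep the dose. Remove muscle, mince, and incubate with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I (45 minutes, 37°C). Strain and stain without a gradient. Resolve live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, using Ly6C and CCR2 to flag monocytes that could hide resident loss. Don't switch to CD64 as your macrophage marker, because tongue Langerin⁺ dendritic cells stain brightly for it.

Compare bead counts with infected isotype controls, and add uninfected mice with and without antibody. If Langerin⁺ cells disappear, ideally from stained epithelial sheets as well, the vial works. Suspect it if they persist. Supporting data are limited, so a partial macrophage loss remains possible.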